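Anyone used to tracking small clots in mouse brains would assume that plenty remain the next day in rats too. I've been reading that they can all be gone. They do arrive and plug vessels, but are cleared by some unidentified route, so they must be counted within hours.

What I take from this is that a customary endpoint may lie beyond the life of an effect. Finding nothing then says little about what came before.

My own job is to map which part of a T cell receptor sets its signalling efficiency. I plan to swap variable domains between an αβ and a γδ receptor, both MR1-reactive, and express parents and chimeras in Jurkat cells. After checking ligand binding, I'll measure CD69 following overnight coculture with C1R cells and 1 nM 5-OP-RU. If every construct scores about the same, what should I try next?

My morning stain would be the next-day brain section, and the spread between constructs would be the vanished clots. I could wrongly decide that neither domain matters, and start building more chimeras for nothing.

The comparison has a limit. Clots are removed, whereas CD69 piles up towards a maximum and weaker receptors catch up. Bright staining everywhere would therefore be no comfort, and I need to catch the rising phase. Receptors about tenfold apart in early sensitivity can tie overnight.

I'll keep the constructs and shorten the coculture to four hours, titrating 5-OP-RU from 0.0001 to 1 nM. Each line gets plate-bound anti-CD3 for those same four hours, and I'll exclude chimeras that respond poorly to it. That timing has only modest support, so if even the parents remain level, I'll try two hours or measure CD3ζ phosphorylation before calling them equivalent.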